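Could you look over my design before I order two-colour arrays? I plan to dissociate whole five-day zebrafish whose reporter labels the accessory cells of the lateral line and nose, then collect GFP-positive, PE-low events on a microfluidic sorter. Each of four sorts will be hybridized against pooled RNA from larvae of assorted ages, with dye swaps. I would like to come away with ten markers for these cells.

First measure elastase 2 and a known accessory-cell marker by qPCR in a pilot sort, whole five-day larvae and your pool. Despite that gate, pancreatic enzymes can lead this comparison, leaving real markers around rank 100 or lower. Pancreatic cells may get sorted too, or younger larvae in the pool may make routine carry-over look enriched. If elastase is enriched only against the pool, hybridize against five-day RNA instead.

No elastase enrichment and no dominant unrelated organ would persuade me to start from the top. Otherwise, sample at least 150 ranks deep, and choose your ten by whole-mount in situ hybridization.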